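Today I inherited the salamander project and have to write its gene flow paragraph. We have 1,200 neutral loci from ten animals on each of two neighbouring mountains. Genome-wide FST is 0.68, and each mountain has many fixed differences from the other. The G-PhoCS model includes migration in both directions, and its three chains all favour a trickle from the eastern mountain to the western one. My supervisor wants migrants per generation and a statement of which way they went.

Is there any reason not to give a direction? G-PhoCS can swap donor and recipient between runs once exchange exceeds roughly one effective migrant per generation, probably because the populations then behave almost as one. These salamanders have an FST of 0.68 and plenty of fixed differences, so they are far from that state. An eastern haplotype in a western animal should stand out clearly, and the chains already agree on low migration.

I will do the ordinary conversion. After removing the output scaling, I will multiply each sampled east-to-west migration rate M by the western population's θ and divide by four. That gives Nm into the west. The reverse rate gets the eastern θ.

The paragraph will state that gene flow was low and mainly westward, with the median and 95% credible interval for each direction. If the eastward interval runs down to effectively zero, I will say so. The estimates from each chain can go in the supplement with the usual convergence diagnostics, and I can start writing this afternoon.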